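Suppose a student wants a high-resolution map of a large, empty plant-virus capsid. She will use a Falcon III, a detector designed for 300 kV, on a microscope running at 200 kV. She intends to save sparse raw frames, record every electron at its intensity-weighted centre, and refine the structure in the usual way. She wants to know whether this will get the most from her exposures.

Question 1. Where does her plan give up information?

It does so mainly in events that cover five or more pixels. At 120–200 kV on this detector, placing these at their centroids sacrifices high-resolution signal, probably because weak charge from backscattering shifts the calculated position away from the point of entry.

Question 2. How should she build her movies instead?

She should threshold the gain-corrected frames and treat each connected group of pixels as one event. Below five pixels, she keeps the sub-pixel centroid. Otherwise, she divides one count equally across the footprint, so that a six-pixel event gives each pixel one sixth. Motion correction and all later steps then use these movies.

Question 3. What can she expect, and should she do it?

At 200 kV, the signal-to-noise ratio rises by roughly a tenth at half Nyquist. The whole map should improve by about 0.1 Å or less with alignments fixed, and full reprocessing adds little for a large capsid. The gain is small but needs no extra exposure, so she should adopt the change.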